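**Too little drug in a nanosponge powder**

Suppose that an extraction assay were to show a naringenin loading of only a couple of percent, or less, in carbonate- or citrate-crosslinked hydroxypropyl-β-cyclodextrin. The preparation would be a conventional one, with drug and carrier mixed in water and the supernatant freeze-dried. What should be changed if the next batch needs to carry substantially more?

**Diagnosis.** Values this low are expected from that preparation. They are no reason to reject the polymer, which takes up roughly ten times more naringenin when loaded from ethanol and collected by filtration. Part of the shortfall may arise because taking the supernatant discards everything that settles.

**Correction.** Change both the solvent and the fraction that you keep. Make up naringenin at 10 mg/mL in absolute ethanol, and suspend fresh carrier in it at 5 mg/mL. After 48 hours of stirring in the dark, filter off the polymer and hold it at 25 °C for 72 hours to dry. Drug should then amount to about one fifth of the carrier mass for carbonate, or one twentieth for citrate.

**Batch record.** Extract 20 mg with 10 mL of ethyl acetate, using an hour of sonication followed by overnight stirring. Quantify at 288 nm and record 100 × drug mass / carrier mass. Replace the aqueous step in the working protocol with the ethanol soak for all further naringenin batches.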